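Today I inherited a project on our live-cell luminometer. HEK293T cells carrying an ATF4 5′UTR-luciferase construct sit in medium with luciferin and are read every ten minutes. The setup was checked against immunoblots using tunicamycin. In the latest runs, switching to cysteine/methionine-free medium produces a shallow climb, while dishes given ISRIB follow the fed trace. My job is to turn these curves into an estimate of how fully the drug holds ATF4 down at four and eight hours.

A reporter held at baseline by ISRIB during cysteine/methionine starvation can coexist with endogenous ATF4 that is only partly reduced. Reading it every ten minutes does not change that. I am still measuring luciferase, which starved cells may have trouble making, and which does not reflect ATF4's own transcription or degradation. The tunicamycin check cannot vouch for these runs.

What I need most is protein from starved dishes at the hours I am asked about.

1. I will plate replicate sister dishes for fed, starved and tunicamycin conditions, giving half of each set ISRIB and half vehicle. At four and eight hours, I will take a last light reading from the designated dishes and immediately lyse them for immunoblotting.
2. Before scaling any curves, I will see how many fold the starved trace rises above the fed one. That shallow climb may offer too little range to distinguish partial from full suppression.
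3. At each time, I will compute (S − I)/(S − U) for the light and again for the bands. S comes from stressed dishes, I from stressed dishes with ISRIB, and U from fed vehicle dishes. Wherever S and U differ by little more than dish-to-dish noise, I will mark the estimate as unreliable.
4. I will plot the two estimates separately and answer the ATF4 question from the immunoblots.

I should be ready for a band between the fed and starved intensities. As long as ISRIB shuts down the tunicamycin dishes, I can trust the stock. My follow-up would be a dose series, ATF4 mRNA and decay measurements, and a luciferase lacking the upstream open reading frames to see whether starvation limits synthesis generally.

I cannot predict how large the gap will be. Support for it is narrow and timing may play a part, so each time point needs its own blot.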